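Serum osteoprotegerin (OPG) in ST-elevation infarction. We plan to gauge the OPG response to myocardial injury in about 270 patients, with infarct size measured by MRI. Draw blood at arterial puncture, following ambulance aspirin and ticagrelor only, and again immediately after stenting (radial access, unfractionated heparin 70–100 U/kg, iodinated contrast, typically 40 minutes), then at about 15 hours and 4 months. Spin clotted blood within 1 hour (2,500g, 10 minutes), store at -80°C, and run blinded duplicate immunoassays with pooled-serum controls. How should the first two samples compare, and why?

The two draws bracket reperfusion, but they also bracket the heparin bolus. OPG has a heparin-binding domain and is held on heparan sulfate in the vessel wall, from which heparin displaces it within minutes. A dose of 70–100 U/kg is ample, and with a half-life of roughly an hour, heparin will still be active at the second draw. Every patient goes from unexposed to exposed, so the effect will not average out, and it pushes in the direction expected of injury. Blinding and assay controls cannot help, because the extra OPG really is in the serum.

Separating the causes requires another draw several minutes after heparin but before the artery is opened, ideally with similarly timed samples from heparinised patients undergoing angiography without infarction. The 15-hour sample should be much less affected, provided heparin has stopped.

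OPG should therefore be clearly higher after stenting, probably largely because of heparin and even in patients with small infarcts. The rise cannot be read as the response to myocardial injury.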